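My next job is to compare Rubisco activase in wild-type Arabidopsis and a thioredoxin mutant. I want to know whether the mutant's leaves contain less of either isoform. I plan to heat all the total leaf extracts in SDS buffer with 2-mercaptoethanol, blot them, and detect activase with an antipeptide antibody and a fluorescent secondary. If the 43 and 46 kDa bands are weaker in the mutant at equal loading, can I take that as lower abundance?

I can, and the ordinary quantitative blot will do the job.

A redox mutant and an activase antibody do bring one trap to mind. When Arabidopsis leaf extract is run without reductant, signal increases near 50 kDa, on the Rubisco large subunit (RbcL). It is probably nonspecific binding, and it is easily mistaken for a disulfide-linked form of activase. If I were making that claim, I would need the band to vanish in an unreduced knockout, along with independent evidence that it contained activase.

But all my samples will be reduced, and I am measuring the amounts of two bands that resolve from RbcL. Whatever produces the extra signal in unreduced lanes, it does not enter my comparison. Reduction also collapses the larger isoform's disulfide form into its reduced band, so a difference in oxidation between genotypes will not split my measurement.

First, I will harvest several plants of each genotype at the same age and time of day, and measure the protein in each extract before adding sample buffer.

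Next, I will bring every sample to 2.1 M 2-mercaptoethanol and heat them all alike. That should give sharp bands and less signal at the RbcL position, although some may remain.

I will then load equal protein, with both genotypes on each gel. A dilution series of wild-type extract will show me the range over which fluorescence is proportional to loading.

After transfer, I will image a total-protein stain, probe the membrane, and scan it without saturating the bands. I will box the 43 and 46 kDa bands separately, keep both boxes below RbcL, subtract local background, and divide each value by its lane's total-protein signal.

Finally, I will compare the normalized values between genotypes, with each plant as a replicate. There is no reason to add unreduced lanes or order a knockout. If the mutant's values are consistently lower, I will report less activase.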